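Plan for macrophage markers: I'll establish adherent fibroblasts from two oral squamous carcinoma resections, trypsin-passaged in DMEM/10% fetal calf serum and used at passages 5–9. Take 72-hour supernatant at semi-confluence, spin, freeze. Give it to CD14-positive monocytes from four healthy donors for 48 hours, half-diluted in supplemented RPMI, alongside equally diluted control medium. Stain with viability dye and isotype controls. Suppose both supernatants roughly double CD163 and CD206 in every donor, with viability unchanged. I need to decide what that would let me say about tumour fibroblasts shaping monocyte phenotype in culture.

If the conclusion proved wrong despite clean controls, the fault would most plausibly lie in what produced the supernatant. Control medium, isotypes and viability dye say nothing about which cells were in the flask, and a resection contains leukocytes, endothelium and carcinoma cells that could all influence monocytes.

To explain the result, those cells would have to persist in both cultures in sufficient numbers to double two markers after dilution. That is unlikely by passages 5–9. Lymphocytes wash away, while macrophages barely divide and resist trypsin, so they are left behind or diluted out. Even modest threefold splits give roughly a 250-fold dilution of non-dividing cells over five passages. Endothelium does poorly without its growth supplements, and primary oral carcinoma cells usually lose out to fibroblasts in plain DMEM with serum, tending to form recognisable epithelial islands when they survive. Uniform spindle morphology and a cytokeratin, CD45 and CD31 stain would document purity, but contamination is not a likely explanation.

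The other difference hidden from the controls is that the supernatant has been partly consumed for 72 hours. However, the cultures are only semi-confluent, and half of the final medium is fresh supplemented RPMI. Depletion should therefore be modest, and unchanged viability gives no hint of starvation. Secreted factors are the more natural explanation, since fibroblasts commonly release mediators such as IL-6 and M-CSF that favour this phenotype.

The result would support saying that soluble products of fibroblasts cultured from these two oral carcinomas increase CD163 and CD206 on healthy-donor monocytes within 48 hours, consistently across four donors and without cell contact. That is a shift towards an M2-like surface phenotype in culture. Claiming that it is peculiar to tumour fibroblasts would require normal oral fibroblasts for comparison, and claiming immunosuppression would require a functional assay, but the stated conclusion needs neither.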